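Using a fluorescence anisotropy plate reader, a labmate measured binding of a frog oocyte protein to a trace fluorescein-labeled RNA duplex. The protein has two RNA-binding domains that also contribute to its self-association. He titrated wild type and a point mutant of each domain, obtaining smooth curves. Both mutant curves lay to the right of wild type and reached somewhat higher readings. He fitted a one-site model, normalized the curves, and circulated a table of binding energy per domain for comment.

The table should wait until the complexes have been sized. In a protein like this, disabling a domain can weaken binding while enlarging the complex, apparently through multimerization. A smooth curve no more establishes 1:1 binding than a single gel band does. The higher readings, which normalization erased, could reflect slower tumbling of larger particles, although altered dye motion could also explain them.

Begin by overlaying the raw anisotropies. Then run the variants together on a native gel, from subnanomolar to micromolar protein, including low and high wild type to mark its complexes. A slower mutant band strengthens the suspicion, but charge and shape also affect migration.

The essential step is gel filtration of each protein with RNA at three or more protein concentrations spanning its transition. Use the plate assay's buffer and protein batches, since assembly may depend on both, and locate the protein by immunoblotting. A peak that holds its position suggests a defined complex. One that elutes progressively earlier suggests multimers. Test both mutants, because neither predicts the other.

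Include the duplex alone, which can elute like a heavier protein, and each protein alone, to learn whether assembly requires RNA. Column masses are approximate, so use light scattering if the number of subunits remains uncertain.

Next, add increasing unlabeled duplex to preformed complexes and run them on a gel. Conversion to a faster complex suggests that extra protein is moving onto the added RNA. Direct release of probe is inconclusive, since both a 1:1 complex and a stable oligomer can do that.

Keep ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] only for pairs with matching stoichiometry. For the others, tabulate apparent Kd and size. Avidity could tighten apparent binding and sequestration could weaken it, so no simple correction exists. Check those domains using isolated constructs or deletions shown to be monomeric.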